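A tool calibrated on one kind of specimen tends to see that kind everywhere. Take software trained to trace vessels in eye and chick membrane photographs. Shown a thick vessel in fluorescent skin, it may draw a mesh of small ones, possibly because the width and texture are unfamiliar. Total length looks right while branch counts soar.

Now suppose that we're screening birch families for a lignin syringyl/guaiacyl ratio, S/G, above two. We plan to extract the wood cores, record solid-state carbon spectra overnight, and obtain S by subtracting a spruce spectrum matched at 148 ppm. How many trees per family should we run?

Again, a standard from one class is interpreting another, and may impose its own features. Spruce corresponds to the training photographs, and birch to the skin. In poplar, subtraction can keep the rough ranking yet halve S/G and shrink its spread, probably because softwood's 153 ppm shoulder removes true S. If birch behaves likewise, we'll reject good families however many trees we run.

Findings differ among labs, and for birch this is only a suspicion, so begin with a pilot. Fit S at 153 ppm and G at 148.5 and 146.5, holding positions, widths and shapes constant across trees. Divide the S area by the total G area, and check both methods against HSQC NMR. Then choose your replication from the tree-to-tree variance of the method that holds up.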